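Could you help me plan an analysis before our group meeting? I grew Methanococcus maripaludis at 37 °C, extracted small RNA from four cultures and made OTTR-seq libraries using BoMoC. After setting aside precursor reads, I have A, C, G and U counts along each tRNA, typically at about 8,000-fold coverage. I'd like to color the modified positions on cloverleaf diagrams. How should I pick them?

Let the reference base decide the bar. A blanket 5% would color many unmodified G/C positions, whose errors can be both significant and reproducible across your cultures.

First, find sites significantly above their own base's 75th-percentile mismatch rate (Benjamini–Hochberg adjusted p < 0.05). Then fill them in solidly only if they exceed 10% for G/C or 5% for A/U. Draw the other significant sites as open circles, meaning moderate confidence. Finally, because those limits are rules of thumb, graph each base's background and raise any limit it often exceeds.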